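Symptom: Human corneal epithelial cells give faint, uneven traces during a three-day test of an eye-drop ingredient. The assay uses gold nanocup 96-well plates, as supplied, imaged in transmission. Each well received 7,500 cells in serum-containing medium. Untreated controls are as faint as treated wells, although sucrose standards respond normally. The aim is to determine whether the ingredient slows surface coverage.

Faint traces arise when little cell material lies against the gold, and serum alone may not secure it. Coat wells with 50 µL of 100 µg/mL polyethyleneimine (two hours, 37°C), then rinse twice with sterile water to remove toxic residue. For Caco-2, this typically beats bare gold, poly-L-lysine and collagen IV. Raise seeding to 20,000, as even 10,000 can be too sparse. Findings differ between laboratories, so compare coatings and titrate polymer and cell number for corneal cells. Retain uncoated controls, because the film might mask the ingredient's effect.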